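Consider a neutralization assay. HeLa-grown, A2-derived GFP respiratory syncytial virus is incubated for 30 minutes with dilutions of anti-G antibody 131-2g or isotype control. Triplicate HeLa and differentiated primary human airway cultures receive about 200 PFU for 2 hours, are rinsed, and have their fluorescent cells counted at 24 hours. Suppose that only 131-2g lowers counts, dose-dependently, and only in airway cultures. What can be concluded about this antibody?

Let's put the two comparisons on the board: antibody against isotype within each culture, and airway cells against HeLa. The same virus stock and incubation go into both, so direct damage to virions should show up in both. The cultures may differ in infection efficiency, but each has its own control, so that largely cancels. A small inoculum is unlikely to exhaust the antibody, and counting at 24 hours mainly measures initial infection.

What might not cancel? Airway cultures have mucus, and antibody-coated virions could be trapped and rinsed away, which a nonbinding isotype would not mimic. That could contribute, but it would still be specific inhibition of airway infection. We also have a simpler explanation. RSV attaches to HeLa cells largely through heparan sulfate, which is scarce on the apical airway surface. There it depends on other interactions involving G's central conserved region, where 131-2g binds.

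Could laboratory adaptation have produced the pattern? Passage might strengthen heparan sulfate use and so affect the HeLa result. To undermine the airway result, however, A2 would need to have acquired an airway attachment route that patient viruses lack. Passage in cell lines gives little reason to select that, and the targeted region is well conserved. Potency may vary among isolates, but an artifact is unlikely. Growth in HeLa also avoids the G cleavage associated with Vero-grown stocks.

We can conclude that 131-2g neutralizes this RSV in primary human airway cultures, and that a HeLa assay would misleadingly label it non-neutralizing. Most likely it blocks a G-mediated attachment step needed on airway cells and dispensable on HeLa. That fits the use of CX3CR1, although this experiment alone does not identify the receptor or establish protection in patients.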